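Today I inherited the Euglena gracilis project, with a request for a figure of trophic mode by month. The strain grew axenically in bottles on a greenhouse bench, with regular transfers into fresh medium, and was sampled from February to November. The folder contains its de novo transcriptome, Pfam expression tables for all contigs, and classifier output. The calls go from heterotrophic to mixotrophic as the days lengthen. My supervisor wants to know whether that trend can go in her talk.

Could a reference database have produced this trend? That happens when a species is binned out of community RNA, where gaps in its reference pass for unexpressed genes, and it calls for binning again with another database. These bottles contained only Euglena, though, and every contig was used. Nothing was binned, so a second database has nothing to test.

I'll verify the usual feature selection, training scaler and completeness threshold, then plot the existing calls. She can present the trend as a predicted change in trophic mode.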